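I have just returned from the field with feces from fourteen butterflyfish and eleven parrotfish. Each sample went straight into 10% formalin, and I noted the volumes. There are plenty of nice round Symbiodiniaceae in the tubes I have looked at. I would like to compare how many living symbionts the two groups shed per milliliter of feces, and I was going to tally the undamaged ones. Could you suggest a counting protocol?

Use trypan blue on the tubes you have. Undamaged cells may have been dead already, so your tally would probably run high. Despite fixation, symbionts preserved alive in 10% formalin are reported to keep this dye out.

1. Because that finding has little independent support, first fix healthy symbionts, heat-killed ones and known blends, matching your storage time if possible. They should read brown, blue and proportionately mixed. Settle for intactness only if you cannot get them to separate.
2. Homogenize controls and feces for about five seconds in a hood, then collect what passes through 120 µm and 20 µm mesh.
3. Stain 60 µL with 40 µL of 0.4% trypan blue for five minutes.
4. Do eight hemocytometer counts with a 20× objective, scoring round 6–12 µm cells with a pyrenoid or accumulation body. Golden-brown means alive at fixation, and blue means dead beforehand.
5. Multiply the brown cell concentration by 5/3 and by your fixative dilution. Compare groups with fish as replicates, retaining zeros.

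These densities will not establish growth potential or gut survival, since you cannot culture fixed cells or count fully digested ones.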